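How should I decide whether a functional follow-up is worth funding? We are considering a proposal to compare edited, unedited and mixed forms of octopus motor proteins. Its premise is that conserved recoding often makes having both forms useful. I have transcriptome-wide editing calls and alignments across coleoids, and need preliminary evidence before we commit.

The usual screen drops ancestry-restoring edits, mistaking past tolerance of G for compensation and potentially discarding useful sites. Test your premise with everything retained. Without any benefit from editability, strong recoding sites exceeding (strong synonymous × weak nonsynonymous / weak synonymous) should prefer G and substitute at least neutrally. Add background nonsynonymous substitutions for the others, then compare with observed replacements. A significant deficit supports your premise but won't pick targets. Evidence across labs is mixed and unreconciled, so first confirm yours survives changing the sampled species and, separately, the ancestral editing requirement.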